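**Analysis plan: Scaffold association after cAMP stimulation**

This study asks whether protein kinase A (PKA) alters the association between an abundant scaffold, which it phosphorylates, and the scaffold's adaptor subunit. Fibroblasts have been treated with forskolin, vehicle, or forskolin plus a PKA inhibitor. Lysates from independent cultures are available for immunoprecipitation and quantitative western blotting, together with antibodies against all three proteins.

A quick scaffold pulldown could yield a verdict of "no remodeling" even if every PKA-bound scaffold lost its adaptor. When only around 1% of scaffolds carry the kinase, the remainder determine the signal.

**Primary endpoint.** We will capture the PKA catalytic subunit with an antibody against total protein and calculate adaptor/scaffold in the eluate. Each treated value will be divided by its matched vehicle value.

**Interpretation.** Reduced adaptor/scaffold with stable scaffold/PKA will count as altered composition. Parallel decreases in both subunits will count as reduced binding. Prevention by the inhibitor will support dependence on kinase activity.

**Quality criteria.** A pilot will establish the detergent and lysate amount, probably milligrams. Bands must be unsaturated and exceed IgG background, and inputs must be stable. Failure to recover scaffold will be reported as uninformative.

**Secondary endpoint.** A scaffold pulldown will assess whether any change extends to the bulk population.

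**Limits.** Applying this design to PKA is an extrapolation, so we will require agreement across cultures. It cannot exclude selective binding to adaptor-free scaffold or establish downstream importance.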